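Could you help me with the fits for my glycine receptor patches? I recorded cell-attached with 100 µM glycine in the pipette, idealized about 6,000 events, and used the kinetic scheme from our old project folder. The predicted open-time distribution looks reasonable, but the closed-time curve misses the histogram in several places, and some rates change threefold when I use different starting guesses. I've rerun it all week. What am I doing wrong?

My best bet is that you are fitting closed times the scheme cannot describe. At 100 µM glycine, openings usually come in clusters separated by long desensitized gaps, whose lengths depend on the unknown number of channels. Choose a critical closed time from the histogram, discard clusters with double openings, and fit only within clusters.

Next, check the missed-event correction, because many glycine receptor closures last only tens of microseconds or less. Impose a resolution suited to your filtering, often around 30 µs for clean recordings, and give HJCFIT or QuB that same value. The old project's setting may be wrong for your data.

The scheme itself may also lack closed states. Fit the closed times with exponentials alone, and allow at least one closed state per component. Glycine receptors generally need preopening states, as in the flip model. Misses at long times suggest cluster selection, those at the shortest times suggest resolution, and those in between suggest missing states.

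The threefold changes are worth checking separately, since one concentration rarely constrains a full scheme. Compare log likelihoods from about twenty starting guesses. Similar values with different rates mean those rates are poorly determined, whereas different values indicate local maxima. If rates stay undetermined, constrain equivalent binding steps and fit several concentrations together, say 10, 100 and 1,000 µM. Meanwhile, you can report time constants and cluster open probability.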